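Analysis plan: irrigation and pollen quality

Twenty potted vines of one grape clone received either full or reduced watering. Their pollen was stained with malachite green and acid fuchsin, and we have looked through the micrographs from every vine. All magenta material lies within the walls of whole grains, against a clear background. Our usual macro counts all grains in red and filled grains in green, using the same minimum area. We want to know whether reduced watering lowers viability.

The usual macro applies one low size cutoff to both channels, which is a weakness when viable grains carry small blobs of fuchsin-stained material outside their walls. In genotypes that produce them, these blobs add to the green count alone and exaggerate viability, so green needs a higher cutoff. Here, images from every vine show the magenta stain confined to whole grains. A higher green cutoff would have nothing to remove, and we will use the macro as it stands.

The shared minimum will remain below the area of the smallest aborted grains. After thresholding each channel and separating touching objects, we will count about 1,000 grains per vine, at roughly 30–280 per image. Each vine's viability will equal 100 times its total green count divided by its total red count. Routine quality control will consist of outline overlays and a few manual counts from each treatment.

With the vine as the experimental unit, we will report the difference between treatment means and its 95% confidence interval. Conclusions will concern viability as judged by staining, since germination was not tested.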